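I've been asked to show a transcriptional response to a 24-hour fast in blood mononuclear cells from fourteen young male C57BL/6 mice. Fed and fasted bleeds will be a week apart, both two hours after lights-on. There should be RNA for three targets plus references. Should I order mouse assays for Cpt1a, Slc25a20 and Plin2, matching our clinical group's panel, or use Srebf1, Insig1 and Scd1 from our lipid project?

Circadian variation is the objection everyone will raise, but both bleeds fall at the same hour, so I can put that aside.

What bothers me more is that the first option earned its reputation in another organism. A positive control is useful only if it reliably moves when the treatment works. Move it to a new organism and that reliability becomes a second hypothesis, whose failure looks just like failure of the experiment.

The clinical panel rests on fatty acids activating PPARα, and in human cells its genes do rise. In these mice, however, Cpt1a and Slc25a20 may show no clear increase, and Plin2 can go down. I could spend all my RNA and wrongly report that the cells missed the fast. The discrepancy is unexplained, although different stages of fasting might contribute.

I'll take the second set. Those genes report the SREBP-1 lipid synthesis pathway, which is repressed as insulin falls, so Srebf1, Insig1 and Scd1 should all decrease. Findings vary between labs, so I'll first try them in a few animals, checking that fed levels are comfortably detectable and that fasting brings β-hydroxybutyrate to about 1 mM. Then I'll calculate ΔΔCt as fasted minus fed, and look for 2^(−ΔΔCt) below one across the group, since mice that start low tend to fall less.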